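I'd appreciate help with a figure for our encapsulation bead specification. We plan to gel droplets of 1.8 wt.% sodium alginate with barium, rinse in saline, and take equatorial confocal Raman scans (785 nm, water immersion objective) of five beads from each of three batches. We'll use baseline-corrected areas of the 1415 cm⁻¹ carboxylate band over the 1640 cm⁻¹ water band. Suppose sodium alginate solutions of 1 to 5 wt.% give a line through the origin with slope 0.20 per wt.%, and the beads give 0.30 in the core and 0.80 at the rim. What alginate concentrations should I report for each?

The 1415 cm⁻¹ band is the symmetric stretch of the carboxylate groups, which are the groups that bind barium, while your standards are uncrosslinked sodium alginate. The question is whether binding changes the signal per unit of polymer enough to matter.

Barium coordination is largely ionic and leaves the number of carboxylates unchanged. It can shift or broaden the band somewhat, which would affect a height read at a fixed wavenumber, but an integrated area is much less sensitive provided the window covers the whole band. The water reference also carries over well, since both beads and standards are at least about 95% water, and taking the ratio cancels most of the signal loss with depth. Any remaining difference in response should be modest, and far too small to create a 2.7-fold contrast between rim and core. The solution calibration is reasonable for this purpose.

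Dividing by the slope gives 0.30/0.20 = 1.5 wt.% and 0.80/0.20 = 4.0 wt.%, both within your calibrated range. These values make physical sense for a 1.8 wt.% feed, because alginate migrates towards the incoming gelling front, enriching the rim and depleting the core, and the bead may also shrink.

Report about 1.5 wt.% in the core and 4.0 wt.% at the rim, expressed as sodium alginate equivalents. Give the standard deviation across the three batch means, and state the radial positions used to define each region.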